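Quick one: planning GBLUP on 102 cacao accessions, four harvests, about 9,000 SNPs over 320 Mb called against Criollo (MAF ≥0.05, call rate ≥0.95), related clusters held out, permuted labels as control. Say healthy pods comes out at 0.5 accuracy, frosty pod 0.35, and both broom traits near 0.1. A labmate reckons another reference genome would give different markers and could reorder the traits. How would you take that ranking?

Let's follow what each step does besides its intended job. Aligning to Criollo loses some reads from divergent haplotypes and misses sequence that Criollo lacks. The call-rate filter then preferentially removes those poorly mapped sites, and the frequency filter drops alleles with about ten copies or fewer. So another reference would indeed give us a somewhat different marker list.

How much would that move GBLUP? The model sees only the relationship matrix, which we average over 9,000 markers, about one per 36 kb. Among 102 accessions, another large marker set should recover nearly the same relationships, and flanking markers will partly tag missing regions. To lift broom from 0.1 to frosty pod's level, it would have to uncover substantial signal that all our present markers miss. A shift of roughly a few hundredths is much likelier.

Holding out clusters also has a side effect: it removes help from close relatives, so resistance confined to one cluster will predict poorly. And with 102 accessions, each correlation carries a rough standard error of 0.1, possibly more with clustering. That matters more than the reference, especially for the 0.15 gap at the top.

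We can take the broad ranking as it stands for this panel: healthy pods and frosty pod are moderately predictable, with healthy pods tentatively ahead, while the broom traits are tied and probably within the permutation range. Another reference might swap the two broom traits, but is very unlikely to overturn that pattern, so we needn't recall the SNPs.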